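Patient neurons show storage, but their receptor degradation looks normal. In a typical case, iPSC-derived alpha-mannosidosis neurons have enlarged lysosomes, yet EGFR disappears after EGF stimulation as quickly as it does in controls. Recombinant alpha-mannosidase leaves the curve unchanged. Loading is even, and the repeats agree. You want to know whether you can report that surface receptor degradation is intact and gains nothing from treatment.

Test a receptor with a different entry route in these neurons before making either claim. A useful partner for EGFR is the coxsackievirus and adenovirus receptor (CAR), which depends on lipid rafts, actin and dynamin for uptake. Receptors must be internalized, sorted and delivered before digestion, so one can disappear normally while another barely declines. Enzyme may restore the affected receptor's degradation, and no number of EGFR replicates would reveal it.

1. Prepare differentiated control, patient and enzyme-treated patient neurons. Include progenitors only to assess stage dependence, since they may show no defect with either receptor.
2. Add EGF to one set of wells and recombinant canine adenovirus type 2 fiber knob protein, which triggers CAR uptake, to another. Use 200 ng/mL for 15 minutes at 4°C, then change to ligand-free medium at 37°C.
3. Collect EGFR samples at 0, 0.5, 4 and 24 hours, and CAR samples at 0, 0.5 and 2 hours. These settings derive from progenitors, so tune them until control neurons lose a clear share, roughly half for CAR.
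4. Immunoblot and compute percent remaining as 100 × (receptor/actin at time t) ÷ (receptor/actin at baseline). For each receptor, compare patient with control and treated with untreated.
5. Stain for receptor and LAMP1 to check arrival at lysosomes. Consider surface labeling and a lysosomal inhibitor, because total-protein blots cannot tell blocked entry from blocked digestion. Blot LC3-II for a separate view of treatment response.

Persistence of just one receptor indicates a cargo-selective endolysosomal defect, and renewed loss with enzyme indicates rescue. Support for this pattern is narrow, and the role of entry route is unproven, so check any finding in additional patient lines or isogenic controls. Until the second receptor is tested, report only that EGFR degradation is preserved.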